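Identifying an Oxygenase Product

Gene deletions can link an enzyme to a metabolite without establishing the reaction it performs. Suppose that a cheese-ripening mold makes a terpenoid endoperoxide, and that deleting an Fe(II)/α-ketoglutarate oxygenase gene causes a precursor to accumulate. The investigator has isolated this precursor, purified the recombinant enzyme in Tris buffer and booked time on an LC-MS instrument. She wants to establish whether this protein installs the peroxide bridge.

An endoperoxide and its rearranged isomer have identical masses, and free Fe(II) can turn the first into the second. The customary 50–100 µM iron supplement can therefore destroy the product while leaving a convincing mass spectrum. Begin with no added iron, because enzyme purified without chelators may already carry enough. Add 100 µM FeSO₄ only to a parallel tube, and compare retention times. A replacement peak of equal mass in that tube is a suspected artifact. Since direct evidence is slight, see whether the original product yields it in enzyme-free Fe(II) and ascorbate.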